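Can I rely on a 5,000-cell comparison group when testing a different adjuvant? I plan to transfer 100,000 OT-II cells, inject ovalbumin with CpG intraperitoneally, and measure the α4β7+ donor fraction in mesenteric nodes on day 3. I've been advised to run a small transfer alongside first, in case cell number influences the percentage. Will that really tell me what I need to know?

Yes, it measures how much your transfer size shifts that day's node percentage relative to 5,000 cells. With ovalbumin plus poly(I:C), large transfers raise the fraction on day 3, and the gap vanishes by day 5.

For CpG, immunize both groups identically, harvest both on day 3, and calculate high dose minus low with a confidence interval. If the interval rules out a difference big enough to matter, carry on with 100,000 alone. Otherwise, keep the small group in each experiment and report the difference, interval and both doses.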